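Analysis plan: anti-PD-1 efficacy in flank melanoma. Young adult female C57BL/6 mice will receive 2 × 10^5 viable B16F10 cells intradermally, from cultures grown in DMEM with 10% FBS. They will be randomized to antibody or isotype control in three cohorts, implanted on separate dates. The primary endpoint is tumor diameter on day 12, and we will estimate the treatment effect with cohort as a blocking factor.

Cohorts will qualify on pellet color, recorded before implantation. In at least one B16F10 stock used this way, black pellets yield smaller day 12 tumors than gray to white ones. Accepting black as normal for melanoma could therefore shrink control tumors and leave less room to detect an antibody effect, which blocking would not repair. Because cultures darken at about 80–100% confluence, we will harvest below 80% and require a pale pellet with at least 95% viability. If a culture pellets black, however viable, we will postpone that cohort and try a fresh thaw.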